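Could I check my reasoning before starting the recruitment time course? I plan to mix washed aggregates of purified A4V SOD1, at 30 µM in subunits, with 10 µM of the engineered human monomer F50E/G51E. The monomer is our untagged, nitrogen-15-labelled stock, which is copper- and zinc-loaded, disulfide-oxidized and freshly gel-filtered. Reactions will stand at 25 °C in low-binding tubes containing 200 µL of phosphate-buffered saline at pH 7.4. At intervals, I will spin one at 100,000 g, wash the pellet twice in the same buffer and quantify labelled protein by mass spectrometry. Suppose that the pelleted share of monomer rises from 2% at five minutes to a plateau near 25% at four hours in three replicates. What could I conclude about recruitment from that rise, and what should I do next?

Let's start with the size of the effect. A quarter of 10 µM is 2.5 µM, and 30 divided by 2.5 gives one labelled monomer per twelve A4V subunits. What besides association with aggregates could put that much in the pellet?

We can dismiss trapped liquid, since we wash twice and carryover should be similar at five minutes and four hours. Free monomer of about 16 kDa should sediment little, and equally at each time. Adsorption is an unlikely explanation at this concentration in low-binding tubes, and the isotope label and substitutions let us distinguish the monomer from A4V.

Could the monomer aggregate by itself? It is freshly gel-filtered, metal-loaded and disulfide-oxidized, and we are leaving it unstirred at 25 °C and neutral pH for only hours. There is no tag, reductant or chelator added, and nitrogen-15 barely changes its chemistry. Phosphate can precipitate free zinc, but should not strip much from the folded protein this quickly. Independent aggregation is therefore unlikely.

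The aggregates might do more than offer a surface, since any empty metal sites or exposed thiols could destabilize the monomer. That would still be recruitment driven by aggregates, but it shows why we cannot infer templated conversion. Slow binding of folded protein could give the same curve. Likewise, the plateau could reflect limited sites, equilibrium or a susceptible subpopulation.

Our washes remove weakly held material, so we measure only what survives them, and the spin adds contact time that blurs the earliest point. We are also studying an engineered monomer with two extra charges at its dimer interface, so the result need not extend to wild-type SOD1.

With fairly high confidence, we could read the rise as time-dependent recruitment of this monomer into a wash-resistant, sedimentable form, leaving its conformation unresolved. We should run the time course as planned, with monomer-only tubes alongside to establish the dependence on aggregates directly. We would expect those to stay near baseline throughout.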